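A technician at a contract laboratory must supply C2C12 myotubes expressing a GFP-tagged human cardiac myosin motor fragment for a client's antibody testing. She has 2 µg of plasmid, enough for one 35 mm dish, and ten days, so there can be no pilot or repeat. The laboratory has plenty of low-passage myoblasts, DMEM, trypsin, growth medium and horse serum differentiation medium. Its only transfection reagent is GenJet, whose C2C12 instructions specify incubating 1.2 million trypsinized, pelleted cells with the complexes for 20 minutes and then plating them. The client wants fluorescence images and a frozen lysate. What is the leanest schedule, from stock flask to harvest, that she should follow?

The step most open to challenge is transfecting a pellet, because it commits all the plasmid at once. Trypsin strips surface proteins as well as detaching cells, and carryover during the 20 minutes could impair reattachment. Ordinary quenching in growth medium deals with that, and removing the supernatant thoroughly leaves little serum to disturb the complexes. Even after quenching, the cells sit rounded and unattached in concentrated polymer, and must then spread, align and fuse. Does that ability survive? Instructions that stop at plating do not say, and principle cannot settle it. It has been found experimentally that this route tends to give sparse, faint myotubes, even with extra cells, while transfecting an attached layer preserves fusion. The evidence is limited and the reason unproven. Persistent rounding under brightfield is the sign of trouble.

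The lower-risk schedule is to seed 300,000 cells on day 0 and transfect in the dish at about 95% confluence, around day 2. She should incubate 2 µg plasmid with 8 µL GenJet in 200 µL plain DMEM for 15 minutes, replace the culture medium with a separate 200 µL DMEM, and add the complexes. After 20 minutes at 37 °C, she adds 2 mL growth medium, then rinses and changes to differentiation medium 3.5 hours later. She should renew it daily, watching for fusion, and on day 9 image live, lyse cold and freeze.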